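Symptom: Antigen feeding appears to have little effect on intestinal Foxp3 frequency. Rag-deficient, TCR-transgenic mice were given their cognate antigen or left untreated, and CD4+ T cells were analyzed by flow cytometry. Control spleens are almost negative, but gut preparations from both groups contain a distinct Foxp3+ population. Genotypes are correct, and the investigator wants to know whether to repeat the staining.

Action: Establish an untreated baseline for each tissue and diet before discarding anything. Rag-deficient DO11.10 mice with no ovalbumin exposure can exceed the usual wild-type lamina propria Treg frequency of roughly 10–30%, while thymic Tregs are absent and splenic ones scarce. Restaining will not remove real cells.

Verification: Confirm the transgenic receptor on the population, check that the thymus is negative, and compare chow with purified casein diet started before weaning. Expect a partial reduction. Do not assign origin by Helios, Neuropilin-1 or Treg-specific demethylation, all of which can appear thymic here.

Correction: Compare fed and unfed mice on an identical base diet, including absolute counts, since similar percentages can conceal different numbers. To demonstrate conversion, deplete existing Tregs through a Foxp3-driven diphtheria toxin receptor and verify their loss before feeding, or track sorted naive Foxp3-negative cells in congenic recipients. Assess tolerance separately by antigen challenge.

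Limits: Support is narrow, and other laboratories report mixed findings. Check your own combination of receptor, chow and microbiota.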